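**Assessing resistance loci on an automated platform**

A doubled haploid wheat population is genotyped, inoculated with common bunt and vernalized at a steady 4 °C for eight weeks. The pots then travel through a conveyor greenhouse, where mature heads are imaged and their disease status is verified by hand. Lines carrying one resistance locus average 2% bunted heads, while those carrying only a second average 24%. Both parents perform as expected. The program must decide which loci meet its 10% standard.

The unbroken cold period before indoor growth limits what these accurate counts can establish. Under such a regime, some resistances lose much of their effect, and a locus useful in the field may even escape detection. Parents at the extremes of the scale can look normal throughout. The first locus is thus a promising source of strong resistance, while the failure of the second is unconfirmed.

To decide, grow carriers, noncarriers and checks outdoors for two seasons. Use the original spore batch at 0.75 g per 100 g of seed, autumn soil at 5–10 °C, and at least two randomized blocks with roughly 140 plants per plot. Express heads containing any bunt as a percentage of all heads, accepting passes only when the susceptible check reaches about 50%.

Reject the second locus against this standard only if its carriers repeatedly exceed 10% there. If they pass, combine it with other effective resistance and record it as possibly environment-sensitive. Since this effect is not widely documented, compare platform and field verdicts individually. A strong correlation between scores can coexist with many different verdicts.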